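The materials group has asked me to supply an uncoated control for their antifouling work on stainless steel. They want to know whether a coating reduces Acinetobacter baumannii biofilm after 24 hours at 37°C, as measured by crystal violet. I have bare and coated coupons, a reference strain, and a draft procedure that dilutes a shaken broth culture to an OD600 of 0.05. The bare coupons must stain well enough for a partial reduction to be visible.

The draft treats the starter as though only its density matters. On glass, however, this organism makes much more 24-hour biofilm from a static starter than from a shaken one at the same inoculum OD. Shaking could therefore cost me the strong control I need. That benefit is not established for steel, so I will check it before using any coated coupons.

I will start at least three independent cultures per condition in low-salt LB, keeping vessels and volumes alike. One set will stand still and the other will shake, both for about 24 hours at 37°C. I will mix the still cultures only at harvest and take every culture directly to 0.05 in fresh medium. Each will seed bare steel and an upright glass coverslip for reference.

After 24 hours, I will stain, subtract the sterile blank for each material, and divide the static signal by the shaken signal. If static starters give stronger, repeatable staining on steel, I will use them for both bare and coated coupons and write that into the procedure.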